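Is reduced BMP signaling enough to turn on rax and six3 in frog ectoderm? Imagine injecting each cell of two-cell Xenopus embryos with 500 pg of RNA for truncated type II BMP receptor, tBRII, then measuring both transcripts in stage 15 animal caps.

Most people would compare transcripts with controls and credit BMP. But transcripts reflect every pathway disturbed, and tBRII also suppresses Activin/Nodal. That combination favors retina in caps, though it represses eye-field genes in at least one adherent human embryonic stem cell line. Two affected pathways require two readouts, especially as labs' findings differ, so blot your caps and tracer-only controls for phospho-Smad1/5/8 and phospho-Smad2. If only the former falls, credit BMP. If both fall, try less RNA, an unproven remedy. Should that fail, change reagents or report dual inhibition.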